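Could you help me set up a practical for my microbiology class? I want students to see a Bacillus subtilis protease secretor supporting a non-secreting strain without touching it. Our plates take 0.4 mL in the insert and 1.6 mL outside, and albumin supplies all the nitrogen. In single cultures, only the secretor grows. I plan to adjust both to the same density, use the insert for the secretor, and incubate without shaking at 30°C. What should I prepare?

Put the secretor in the 1.6 mL outer well. With equal densities, the non-secretor's share of the population is simply its volume divided by the total. Your plan makes that 1.6/2.0, or 80%, at which students may see no growth on either side. Non-secretors probably take so much of the digested albumin that the secretors cannot multiply. Reversing the positions gives 20%, where both should grow well.

Prepare these conditions for a rehearsal:

1. Use secretors outside to show rescue, and your original arrangement to show collapse.
2. Set secretor inserts over sterile medium, so students can separate dilution from the neighbour's effect.
3. Duplicate the pairings with glutamate to show that both strains grow on accessible nitrogen.
4. Holding positions constant, vary inoculum ratio and albumin concentration, because swapping sides changes two things at once.

Book nine days for albumin and three for glutamate, extending any culture that has yet to plateau. Tell students that clear wells may hold living spores.

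The rehearsal matters because the Bacillus evidence is narrow and other labs' findings are mixed. With different microbes, mixtures can match or beat secretors alone.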